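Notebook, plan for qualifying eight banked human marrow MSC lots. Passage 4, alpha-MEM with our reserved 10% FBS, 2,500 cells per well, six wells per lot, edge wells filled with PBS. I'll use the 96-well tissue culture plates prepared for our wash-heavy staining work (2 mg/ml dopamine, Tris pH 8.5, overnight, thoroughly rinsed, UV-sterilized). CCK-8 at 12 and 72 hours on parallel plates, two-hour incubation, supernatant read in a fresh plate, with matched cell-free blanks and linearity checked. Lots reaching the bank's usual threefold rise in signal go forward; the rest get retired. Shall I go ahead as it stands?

That dopamine treatment leaves a polydopamine film, so I need to think about what it does here. It is dark and redox-active, and could reduce the tetrazolium without any cells. Transferring the supernatant removes the film's absorbance, and matched cell-free blanks should account for most of the chemical reduction. With linearity checked too, I'm reasonably comfortable with the readout.

Crowding is another possibility. My 2,500 cells come to about 7,800 per square centimeter, and a threefold rise brings that to roughly 23,000. That is getting dense for marrow MSCs but is attainable, and requires a doubling time of about 38 hours over the 60-hour interval. Passage and serum are common to all lots, and the PBS border limits evaporation, so I see no reason to change those.

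But each lot is really being compared with the bank's usual threefold figure, and I have nothing showing that figure applies to this surface. These plates were coated for staining, precisely because the film makes cells stick. It alters serum protein adsorption, attachment and spreading, and can alter MSC proliferation. Better early attachment or faster recovery could lift the 12-hour signal and shrink the ratio, while better growth could carry a tired lot over the line. The cells could be counted perfectly and still behave differently than on ordinary plastic. Blanks cannot reveal that, and giving all eight lots the same coating doesn't protect an absolute cutoff, especially if weak lots respond more than strong ones.

I can't say which way the ratios would move, and clearly good or bad lots might be classified the same regardless. Still, a shift from 3.2 to 2.8 would retire a usable lot, and avoiding that risk costs only a couple of plates.

I'm quite sure the swap is worthwhile. I'll run the assay on standard uncoated tissue culture plates, first confirming that this is the surface behind the bank's threshold, and leave the rest of the protocol as written.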